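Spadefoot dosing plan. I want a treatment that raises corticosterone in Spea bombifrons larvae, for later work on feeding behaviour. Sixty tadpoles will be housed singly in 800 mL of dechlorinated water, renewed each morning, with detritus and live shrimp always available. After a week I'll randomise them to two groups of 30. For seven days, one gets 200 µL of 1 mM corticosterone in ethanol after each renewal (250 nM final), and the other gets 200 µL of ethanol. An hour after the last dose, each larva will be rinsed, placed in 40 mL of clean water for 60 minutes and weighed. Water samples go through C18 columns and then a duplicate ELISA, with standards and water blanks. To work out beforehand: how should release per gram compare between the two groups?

Let's follow the hormone. Adding 200 µL of 1 mM stock to 800 mL gives 250 nM, or about 87 ng/mL. Corticosterone crosses gills and skin readily, so an hour after dosing the larvae should be well loaded. In clean water, that hormone diffuses back out. Feedback may suppress their own secretion, but the bath should more than replace it, and absorbed hormone counts towards our goal of raising internal levels.

Could the ethanol distort things? We have 0.025% by volume, roughly 4 mM, renewed daily and identical in both groups. To obscure the comparison, it would have to drive control corticosterone up to the levels produced by a substantial hormone bath. That is implausible at such a low solvent dose. Any small shift simply becomes part of our vehicle baseline.

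What about bath water travelling with the animal? Just 10 µL holds nearly 0.9 ng, which could rival a control larva's hourly release, and clean-water blanks would miss it. So the rinse matters. However, a thorough rinse dilutes that film by orders of magnitude, whereas a rough 1 g larva reaching even a tenth of the bath concentration holds about 9 ng. With fresh rinse water and separate nets for each group, residual liquid should be a minor contribution. Rinsing and measuring a few larvae after a seconds-long dip would put a size on it.

We should therefore expect clearly higher release per gram in the treated group, plausibly severalfold or more, so we should be ready to dilute those extracts into the ELISA's range. The difference will mainly reflect absorbed corticosterone leaving the body, which supports the treatment raising levels shortly after dosing. It will not measure the larvae's own secretion or show how high levels stay through the rest of the day.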